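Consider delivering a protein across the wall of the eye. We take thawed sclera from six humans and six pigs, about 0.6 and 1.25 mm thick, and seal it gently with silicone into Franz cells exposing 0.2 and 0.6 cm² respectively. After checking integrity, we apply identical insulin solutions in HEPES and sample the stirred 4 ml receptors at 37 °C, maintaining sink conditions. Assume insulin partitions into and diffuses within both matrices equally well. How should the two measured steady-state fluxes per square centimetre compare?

Franz cells were developed for skin, so I'm asking what they assume: a sheet that seals at its rim, controls the transport rate and is thin enough for diffusion to be essentially one-dimensional. Sclera is tough and sealable, and integrity has been checked. Unlike skin, though, its resistance is spread through its full thickness.

That makes me wonder about the unequal openings. Insulin can spread sideways into the tissue under the rim, raising apparent flux by an amount that depends on thickness relative to aperture radius. The radii are about 2.5 mm for human and 4.4 mm for pig, giving ratios of 0.24 and 0.29. I'd roughly estimate an enhancement of 10 to 15% in each, so it almost cancels. The remaining few percent couldn't hide a twofold difference.

Sclera is also much leakier than skin, so could unstirred fluid take over as the barrier? I'd expect insulin to cross this matrix roughly ten times less readily than water, making even the human tissue equivalent to several millimetres of still solution. Boundary layers of a few tenths of a millimetre would compress the ratio only slightly.

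With the same donor concentration, partitioning and diffusivity, and with sink conditions, steady-state flux per unit area varies inversely with thickness. I therefore expect the human flux per square centimetre to be about twice the pig flux, since 1.25/0.6 is 2.1. The pig tissue will take roughly four times as long to reach that steady state.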